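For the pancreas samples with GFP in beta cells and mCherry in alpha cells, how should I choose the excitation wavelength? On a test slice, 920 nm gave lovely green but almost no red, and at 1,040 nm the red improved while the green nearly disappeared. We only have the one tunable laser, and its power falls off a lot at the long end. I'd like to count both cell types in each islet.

I'd take two passes, at 920 nm for GFP and 1,040 nm for mCherry, since you know both work and counting doesn't require simultaneous imaging. mCherry excites best beyond about 1,050 nm, so any shared wavelength is a compromise.

Take a whole stack at each wavelength to avoid repeated retuning, with roughly 0.5 µm pixels and 2 µm steps. Use emission filters near 525/50 and 610/70 nm, and average two to four frames for red. Check the offset between passes with multicolour beads, because tuning can shift the focus.

There are two good alternatives to try on your test slice:

- If the tissue moves or you need a single pass, try 980 to 1,010 nm in 10 nm steps. Choose the wavelength that best shows the dimmest alpha cells while keeping beta cells distinct.
- If power at 1,040 nm is inadequate, try mCherry's second excitation band around 760 nm. Expect more autofluorescence and bleaching, so collect GFP first and check an unlabelled slice.

For fixed samples, add DAPI at about 1 µg/ml, image it near 760 nm, and assign each nucleus by its surrounding colour. Touching beta cells are otherwise hard to separate. Count only to the depth where both colours remain clear, or the weaker channel will bias your ratio.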